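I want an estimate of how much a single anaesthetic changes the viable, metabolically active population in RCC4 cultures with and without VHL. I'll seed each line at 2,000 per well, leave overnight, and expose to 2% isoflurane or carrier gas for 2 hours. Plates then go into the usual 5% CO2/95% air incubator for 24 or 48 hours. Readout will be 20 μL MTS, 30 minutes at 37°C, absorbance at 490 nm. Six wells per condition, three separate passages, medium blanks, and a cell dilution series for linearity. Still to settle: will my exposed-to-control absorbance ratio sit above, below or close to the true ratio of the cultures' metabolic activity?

An RCC4 cell in this experiment attaches overnight, then spends two hours under flowing gas while isoflurane dissolves into its medium and membranes. Mitochondrial respiration may be partly inhibited and its NADH balance shifted. It may also experience cooling, evaporation or a pH change, but the carrier-gas cells share these, provided that humidity, temperature and CO2 are matched.

Could isoflurane still be present to alter tetrazolium reduction, either chemically or through that acute redox shift? An appreciable fraction of the dose would have to survive until the assay. Once the plate returns to the incubator, this volatile, poorly water-soluble agent escapes from a few millimetres of medium over roughly tens of minutes, with a small tail released from the plastic. After 24 hours, essentially none should remain. The cell meets MTS long after the drug has gone, and any lasting change in growth or metabolism is the effect being sought.

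The VHL-deficient cell is more glycolytic and may reduce MTS at a different rate from its VHL-restored counterpart. That baseline difference cancels when each line is divided by its own control. A few thousand cells will give modest colour in 30 minutes, but are unlikely to exhaust the reagent, and the dilution series will show whether the signal is adequate.

The blank-subtracted ratio should therefore sit close to the true ratio of metabolic activity at both 24 and 48 hours. It describes the whole culture's reducing activity, combining cell number with activity per cell.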